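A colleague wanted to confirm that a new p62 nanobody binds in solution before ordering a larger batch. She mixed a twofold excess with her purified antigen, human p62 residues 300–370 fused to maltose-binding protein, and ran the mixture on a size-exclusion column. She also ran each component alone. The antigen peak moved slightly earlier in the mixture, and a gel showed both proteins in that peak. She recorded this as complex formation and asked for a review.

Her reading is right, and she can order the batch.

Predicting elution from added mass becomes unsafe when the antigen assembles. Full-length p62 polymerizes through its N-terminal PB1 domain, and a nanobody against the distant UBA domain can disrupt those oligomers. The loss of assembly then outweighs the added mass, so the complex elutes later, near an oligomerization-defective PB1 mutant. That behavior is known from one nanobody, but it justifies a mutant reference and a binder titration when working with the full-length protein.

Her construct, however, contains only residues 300–370. It lacks both the PB1 and UBA domains, and maltose-binding protein is a monomeric carrier. There is no PB1 polymer to take apart. Adding roughly 13 kDa should enlarge the antigen modestly and move it earlier, as she saw. The nanobody-only run lets her distinguish bound from free nanobody, and the gel places both partners in the shifted peak.

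No assembly controls are needed for this question. She should file the traces and gel as evidence that the nanobody binds her antigen in solution.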